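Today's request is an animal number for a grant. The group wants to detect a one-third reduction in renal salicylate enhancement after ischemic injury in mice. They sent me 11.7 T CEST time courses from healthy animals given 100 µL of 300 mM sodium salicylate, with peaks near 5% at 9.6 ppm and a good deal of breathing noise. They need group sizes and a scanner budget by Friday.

Before calculating, I should question that 5%, since everything scales from it. Salicylate itself need not give the strongest salicylate signal. Equimolar aspirin DL-lysine, though initially invisible, is deacetylated within minutes and seems to be delivered better. Healthy kidneys should brighten sooner and approach 15%.

For 80% power at two-sided 5% significance, I need approximately n = 16σ²/δ² per group, where σ is the standard deviation and δ the difference. Tripling enhancement moves δ from under two percentage points to five. That could cut numbers severalfold if measurement noise dominates, but much less if biological scatter grows with signal.

So I'll budget a pilot of both agents, each given intravenously as 100 µL of fresh 300 mM solution, once the high aspirin dose proves tolerable. I'll record an hour, calculate baseline-subtracted 1 − saturated/unsaturated signal, smooth over about 20 images, and estimate σ and δ at 30–40 minutes.

The gain is tentative even in healthy kidneys, so the pilot must include injured ones. Friday's numbers will be marked provisional.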